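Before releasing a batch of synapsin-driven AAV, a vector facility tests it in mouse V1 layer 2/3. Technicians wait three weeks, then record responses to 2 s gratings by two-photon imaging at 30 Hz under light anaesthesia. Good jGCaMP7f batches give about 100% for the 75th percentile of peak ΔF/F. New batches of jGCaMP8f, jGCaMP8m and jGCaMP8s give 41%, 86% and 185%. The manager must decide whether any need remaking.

**1. Does any batch look defective?**

None does. Multiply the jGCaMP7f benchmark by about 0.4 for jGCaMP8f, 0.85 for jGCaMP8m and 1.9 for jGCaMP8s. That predicts roughly 40%, 85% and 190%.

**2. Shouldn't all three exceed jGCaMP7f?**

They do for single spikes. However, 30 Hz sampling misses fast-decaying peaks, and the faster indicators probably accumulate less signal during grating-evoked spike trains.

**3. What should the release specification use?**

The ratios are provisional, so base limits on known good batches of each indicator, measured with the same stimulus and frame rate.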